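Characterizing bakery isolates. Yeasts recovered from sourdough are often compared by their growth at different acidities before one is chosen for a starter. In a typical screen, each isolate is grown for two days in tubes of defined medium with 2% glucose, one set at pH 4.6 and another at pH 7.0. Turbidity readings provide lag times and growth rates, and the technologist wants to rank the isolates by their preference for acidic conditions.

Each curve reflects a medium the yeast keeps altering. Ammonium feeding acidifies it, while urea alone makes it more alkaline and may retard growth. Combining ammonium sulfate and urea, both at 2.5 g/L, curbs drift without that penalty. Weak buffer then serves: use 9.4 mM Na₂HPO₄ with 5.3 mM citric acid for pH 4.6, or 16.5 and 1.8 mM for pH 7.0, and filter-sterilize. Merely doubling the neutral buffer can prolong lag, mimicking a preference for acid. Bakery isolates are untested, so first track their pH and check growth against ordinary medium.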